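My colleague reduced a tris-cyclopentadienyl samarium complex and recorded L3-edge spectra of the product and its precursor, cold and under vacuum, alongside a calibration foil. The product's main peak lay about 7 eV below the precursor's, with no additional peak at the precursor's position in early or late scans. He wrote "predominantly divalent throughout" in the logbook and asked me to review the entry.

Keep the assignment as written. Peak position becomes a weak test for 4fⁿ5d¹ ions such as Ho(II), whose peaks barely shift. Those tris-cyclopentadienyl complexes need a qualitative second-derivative check: a minimum 2–3 eV below the precursor's peak weakens in a 1:1 mixture and vanishes on reduction. But this metal is samarium, whose added electron enters 4f. Sm(II) keeps that feature and shifts by a full 7–8 eV, so oxidation would produce a separate peak at the trivalent position. He looked there, which was the right check.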